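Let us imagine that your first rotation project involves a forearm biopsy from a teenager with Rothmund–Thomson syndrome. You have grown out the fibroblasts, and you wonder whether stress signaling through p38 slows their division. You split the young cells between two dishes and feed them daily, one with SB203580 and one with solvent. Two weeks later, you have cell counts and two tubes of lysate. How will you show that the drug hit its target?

Go to the protein that p38 itself phosphorylates, MK2. Probe with a total MK2 antibody, and separate the bands around 45–50 kDa carefully. You need to see two in the solvent lane. The higher one is activated MK2, and successful inhibition erases it while sparing the lower one.

Many of you would have picked phospho-HSP27, one step further down, because it falls in normal fibroblasts. But other kinases can reach its serine 82, and in Rothmund–Thomson cells it may not budge even with p38 blocked. You would be blaming a drug that worked.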